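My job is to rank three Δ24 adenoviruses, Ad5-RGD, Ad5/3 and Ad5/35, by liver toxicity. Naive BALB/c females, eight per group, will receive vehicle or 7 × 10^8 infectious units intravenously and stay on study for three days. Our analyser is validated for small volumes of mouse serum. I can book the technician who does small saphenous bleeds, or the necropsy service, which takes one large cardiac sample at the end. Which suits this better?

The usual objection to small bleeds is having too little serum, but the analyser's validation disposes of that.

The real difference is that a terminal method lets me look only once. If harm has two sources that peak at different moments, and the evidence of each fades, then a ranking made at one moment reflects whichever source happens to be active. The worst candidate could simply have finished doing its damage.

For these viruses, the fast source is probably the capsid. With Ad5-RGD and Ad5/3, Kupffer cells can start dying within the hour, and with all three, ALT can be up at 12 hours. The slow source is linked to viral gene expression in the liver at 48–72 hours. In BALB/c mice these three vectors can show just the first rise, so cardiac blood on day three might give me a reassuring three-way tie. I can't drop the late sample either. The early-only pattern rests on thin evidence, other labs' results are mixed, and late injury can be severe with other vectors and strains.

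I'll book the saphenous bleeds and sample every group, vehicle included, at 12 hours and at 48–72 hours. I'll ask for ALT, AST and LDH, since early ALT may rise similarly with all three, and compare vectors by ANOVA with Tukey's test at each time. I'll also note particle doses, as matched infectious units needn't mean matched capsid loads. To check that this timing holds in our hands, I'll start with a pilot at 6, 12, 24, 48 and 72 hours, and retain one bleed in each window.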